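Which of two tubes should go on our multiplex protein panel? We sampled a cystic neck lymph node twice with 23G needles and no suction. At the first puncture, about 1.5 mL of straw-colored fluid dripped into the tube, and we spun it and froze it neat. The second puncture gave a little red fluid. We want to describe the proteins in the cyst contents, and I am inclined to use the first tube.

Use the first tube. A second pass becomes attractive when a solid node yields just microliters inside the needle, which are then diluted about a hundredfold by flushing. Under those conditions, weak first-pass recovery can matter more than a little blood. You collected 1.5 mL of the very fluid you want to describe and stored it undiluted, so that recovery problem does not arise. Your red sample would mainly add blood to the measurement. Thaw the straw-colored fluid on ice, dilute it as the panel requires, and run it with your usual assay controls.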